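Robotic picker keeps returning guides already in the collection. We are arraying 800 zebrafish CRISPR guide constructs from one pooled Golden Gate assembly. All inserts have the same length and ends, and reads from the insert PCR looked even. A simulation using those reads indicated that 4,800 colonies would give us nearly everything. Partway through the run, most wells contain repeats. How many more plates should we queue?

Simply extending the run would mostly buy duplicates. Assembly, transformation and plating can badly skew even inserts, so your simulation was a best case, and you might recover only half. Scrape spare plates from this transformation, covering far more colonies than you will pick, and sequence their plasmids. Forecast recovery after N picks by averaging 1 − (1 − u·p·q)^N over all 800 guides. Here p is plate frequency (zero if undetected), q is the error-free fraction, and u is the fraction of pure, readable wells. If the curve levels off too low, reclone or resynthesize the missing guides.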